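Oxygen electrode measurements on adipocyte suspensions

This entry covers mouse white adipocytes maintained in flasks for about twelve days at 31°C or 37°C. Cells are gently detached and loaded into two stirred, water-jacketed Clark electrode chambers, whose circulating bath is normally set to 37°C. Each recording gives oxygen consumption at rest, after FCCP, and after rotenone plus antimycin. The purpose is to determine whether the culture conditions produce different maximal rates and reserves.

Record both cultures with the bath at 31°C and again, using fresh aliquots, at 37°C.

1. Pair the cultures at each setting. The adapted cells' higher maximum can be lost at 37°C even though their basal rate stays around two and a half times that of controls, which mimics a depleted reserve.
2. Recalibrate and equilibrate at each temperature, because oxygen solubility and electrode response both change.
3. Titrate FCCP to the peak in every condition, since too little or too much understates the maximum.
4. Subtract the inhibitor-resistant rate from resting and peak rates, because background can differ between groups. Divide by DNA to correct for loading. Reserve is the gap between the two corrected rates.
5. Compare cultures at the same bath setting and test the culture-by-bath interaction for each parameter, since warming also accelerates controls.
6. Withhold conclusions about capacity and reserve if you have only equal peaks at 37°C, because a gain may be hidden.

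The supporting evidence is limited to one laboratory's mouse adipocytes, so use these four conditions to gauge the effect in our chambers.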